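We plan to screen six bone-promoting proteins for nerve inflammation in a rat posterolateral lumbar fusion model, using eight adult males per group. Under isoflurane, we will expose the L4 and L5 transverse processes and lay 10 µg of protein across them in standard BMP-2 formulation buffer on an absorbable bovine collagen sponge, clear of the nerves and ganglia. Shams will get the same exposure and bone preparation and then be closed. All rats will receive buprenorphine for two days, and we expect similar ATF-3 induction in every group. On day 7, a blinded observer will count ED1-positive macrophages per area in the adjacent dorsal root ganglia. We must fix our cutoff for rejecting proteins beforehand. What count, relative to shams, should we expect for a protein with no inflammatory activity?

Our first instinct is to expect the sham count, but that assumes everything we implant apart from the protein is inert. Our shams get neither sponge nor buffer, so we should check that.

Surgery, isoflurane and buprenorphine are shared, so they shouldn't separate the groups. Placement clear of the nerves argues against compression, and similar ATF-3 would argue against unequal axonal injury, although macrophages can accumulate without it.

The bovine sponge could provoke a local macrophage response, but collagen is usually mild, and it won't touch the ganglia. The buffer is harder to dismiss. Standard BMP-2 formulation buffer is acidic, about pH 4.5, and contains glutamate. It was designed to keep BMP-2 soluble and stable for making bone, which doesn't establish that it is harmless near sensory neurons. Those neurons respond to acid and glutamate, their ganglia are relatively permeable, and liquid can seep beyond a sponge.

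Against that, the solution is weakly buffered, so tissue fluid should neutralize and dilute it quickly, and we are counting a week later. Still, an early irritation could recruit macrophages that persist, and the sponge will probably still be resorbing on day 7. Nothing in our design excludes a carrier effect, and it would raise all six protein groups together, potentially making us reject harmless candidates.

So we should expect an inactive protein to match buffer on a sponge, which may be at or above the sham count. We can be confident about that comparator, but any elevation is only a risk, and we can't honestly assign it a ratio beforehand. Let's add eight rats receiving the same sponge and buffer without protein, and fix our rejection cutoff now as a margin above that group.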